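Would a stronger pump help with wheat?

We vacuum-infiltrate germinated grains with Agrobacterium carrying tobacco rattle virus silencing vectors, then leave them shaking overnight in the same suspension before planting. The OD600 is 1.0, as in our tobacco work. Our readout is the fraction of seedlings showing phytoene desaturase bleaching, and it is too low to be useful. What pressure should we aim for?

Dilute the suspension before changing pumps. Your grains spend all night in bacteria at a density intended for leaves, and lengthy seed treatments often silence best with far fewer cells, even when vacuum is used. For wheat, begin near OD600 0.3, which means 30 mL of your suspension plus 70 mL of infiltration medium. Your cultivar may differ, so test replicate batches at 0.2, 0.3, 0.4, 0.6, 0.8 and 1.0, holding pressure and time constant. Include empty vectors at each density to catch misleading pallor, and choose by usable silenced seedlings per grain treated.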